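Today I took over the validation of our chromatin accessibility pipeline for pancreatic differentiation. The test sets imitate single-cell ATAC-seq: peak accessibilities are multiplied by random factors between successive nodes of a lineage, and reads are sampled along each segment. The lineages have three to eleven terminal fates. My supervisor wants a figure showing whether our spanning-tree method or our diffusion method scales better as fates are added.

The tempting figure is accuracy versus number of fates. But what keeps these segments apart? Random factors can partly undo earlier changes, just as in Splatter's expression paths, leaving a late branch beside an unrelated one. More fates mean more opportunities. One false connection can rewire a spanning tree, whereas diffusion may be less affected, so I could end up ranking tolerance of a faulty test set.

I haven't seen this established for accessibility data, so I need to look. After colouring cells by their real segment, I'll use a rough tally: neighbour edges between segments with no node in common, over all neighbour edges. I want it for the normalized peak matrix and for both methods' embeddings. If only an embedding looks tangled, I'll try more components. If everything does, the generator is the suspect.

The headline figure gets only those fate counts where the tally remains small, and tangled cases get their own panel. I'll claim better scaling only after reproducing it on equally clean lineages from a simulator that works another way.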